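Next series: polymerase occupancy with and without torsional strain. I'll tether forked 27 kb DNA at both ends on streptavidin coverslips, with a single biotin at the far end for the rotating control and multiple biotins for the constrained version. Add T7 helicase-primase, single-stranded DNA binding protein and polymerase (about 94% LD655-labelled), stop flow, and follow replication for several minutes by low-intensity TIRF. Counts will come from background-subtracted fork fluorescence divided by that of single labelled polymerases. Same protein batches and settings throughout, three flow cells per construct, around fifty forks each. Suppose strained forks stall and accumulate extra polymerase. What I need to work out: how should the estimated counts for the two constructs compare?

Let's write the count as fork brightness divided by single-polymerase brightness, and ask what could affect the constructs differently. We start with the label. At 94% labelling we undercount by about 6% in both, which cancels in the ratio, and any effect of the dye on binding is largely shared. Bleaching needn't cancel, because polymerases may linger at stalled forks. But hiding a doubling would require about half of them to go dark with little loss in the control, which is unlikely for LD655 under weak illumination.

Next we take the biotins and the surface. Extra anchors and supercoiling could shift the fork's height in the evanescent field. With a decay depth of roughly 100 to 200 nm, a twofold brightness change needs an average shift of roughly 70 to 140 nm. Both templates are held near the glass at both ends, so with similar anchor spacing we expect a smaller effect.

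Then we have the other proteins. Helicase-primase and coated single-stranded DNA can both hold polymerases that aren't synthesising, and supercoiling may draw nearby DNA into the same spot. Those binding partners are identical in both preparations, so this mainly limits what the count means: polymerases at or near the fork, whether active or idle.

So we expect higher estimated counts on the constrained DNA, rising as forks stall, and lower, steadier counts on the rotating control. We divide by 0.94 for absolute numbers, and the ratio between constructs should approximate the true enrichment without that correction.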